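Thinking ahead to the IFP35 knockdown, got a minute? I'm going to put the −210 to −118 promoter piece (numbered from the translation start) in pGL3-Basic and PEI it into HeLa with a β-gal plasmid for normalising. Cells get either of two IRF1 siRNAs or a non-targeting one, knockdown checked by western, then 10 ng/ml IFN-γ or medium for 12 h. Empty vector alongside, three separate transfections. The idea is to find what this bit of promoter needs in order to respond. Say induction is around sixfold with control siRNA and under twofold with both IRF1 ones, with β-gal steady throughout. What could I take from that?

My first thought is that a roughly 90-base piece on a plasmid lacks the gene's normal chromatin and distant elements, so it might respond earlier or later than endogenous IFP35. That would matter if I wanted the native gene's kinetics. But the question is what this fragment needs, and I'm comparing the same construct at the same 12 hours, so even a sizeable timing difference wouldn't change the reading.

Could the siRNAs flatten induction for some other reason? I'd need two different sequences to share an off-target effect that the non-targeting one lacks, which seems unlikely if the western shows both reducing IRF1 in IFN-γ-treated cells. Steady β-gal also argues against toxicity or poor transfection large enough to turn sixfold into under twofold. I'd glance at the unstimulated values to confirm that the ratio fell because induced luciferase fell, and at the empty vector to confirm that the response comes from the insert.

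With those behaving, I'd conclude that the −210 to −118 fragment is sufficient to confer IFN-γ responsiveness on the reporter in HeLa, and that it needs IRF1 for most of that response at 12 hours. The remaining induction could easily reflect incomplete knockdown, so I wouldn't infer a second pathway from it. I couldn't yet say that IRF1 binds the fragment directly; for that I'd mutate the candidate site and test binding by gel shift or ChIP.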